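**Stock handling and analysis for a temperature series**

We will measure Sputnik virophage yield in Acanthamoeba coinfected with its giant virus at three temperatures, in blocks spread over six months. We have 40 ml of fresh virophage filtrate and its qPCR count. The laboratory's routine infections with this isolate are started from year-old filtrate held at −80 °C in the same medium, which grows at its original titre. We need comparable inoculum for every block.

The filtrate will be mixed, divided into single-use aliquots, and frozen at −80 °C as usual.

A different approach is needed for mavirus-like virophages, whose free particles reportedly stop being infectious once frozen, although measurements are lacking. Those are allowed to integrate into a host without inducible virophages, preserved in cloned cells, and recovered with their giant virus. Our isolate already retains its titre in this medium, at this temperature, for longer than the study will last. There is therefore no reason to attempt carrier lines.

Each block will use one newly thawed aliquot, shared across all three temperatures. Its infectious titre will be determined by endpoint dilution in the presence of giant virus. Host density and both virus doses will be held constant, and cultures receiving giant virus alone will serve as negative controls.

Virophage genomes will be counted at inoculation and harvest. The response will be log₁₀(final copies/initial copies), modelled with temperature and block as factors. We will report differences between temperatures with 95% confidence intervals.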